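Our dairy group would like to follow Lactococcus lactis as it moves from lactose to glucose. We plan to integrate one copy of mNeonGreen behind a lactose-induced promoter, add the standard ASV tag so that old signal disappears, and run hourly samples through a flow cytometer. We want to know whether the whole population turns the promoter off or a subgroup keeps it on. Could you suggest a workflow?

Settle the tag before collecting the time course, because a reporter that is too dim would put active cells in your off gate.

The reason for care comes from a relative. In at least one Streptococcus pyogenes strain, ASV leaves single-copy mNeonGreen almost invisible by widefield microscopy, even from a strong promoter. The native ssrA tag ending in LDD keeps those cells visible, but it is not stable. Cultures lose about half their fluorescence within three hours of a translation block, compared with about a sixth untagged. Your organism and cytometer could behave differently, and ASV reporters are said to stay brighter in E. coli and Mycobacterium, so compare the tags directly.

1. Make four strains at the same site: the lactococcal ssrA tag ending in LDD, the same tag ending in ASV, untagged mNeonGreen, and a promoterless control.
2. Confirm that 100 µg/mL spectinomycin stops their growth. If it does not, use a translation inhibitor that does.
3. Grow them on lactose to exponential phase, around OD620 0.2, in the medium you will use later, preferably one with little autofluorescence.
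4. Split each culture and add the inhibitor to one half and water to the other.
5. Measure immediately and in fresh samples three hours later. Keep detector settings and scatter gates fixed, since a chain can register as one bright event.
6. Subtract the promoterless median from each strain's median, and divide the later value by the earlier one. A useful tag loses roughly half or more under the block while its cells remain distinguishable from background. Blocked untagged cells should change little.
7. Confirm with one real change of sugar. Run the untagged reporter alongside, because division dims cells too, and expect to resolve only changes over hours.

If weak signal is the only obstacle, raise expression and repeat. If neither tag fades usefully, measure mRNA. Otherwise, run the sugar switch with the faster-fading tag that stays measurable, and keep the untagged strain as your stable control.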